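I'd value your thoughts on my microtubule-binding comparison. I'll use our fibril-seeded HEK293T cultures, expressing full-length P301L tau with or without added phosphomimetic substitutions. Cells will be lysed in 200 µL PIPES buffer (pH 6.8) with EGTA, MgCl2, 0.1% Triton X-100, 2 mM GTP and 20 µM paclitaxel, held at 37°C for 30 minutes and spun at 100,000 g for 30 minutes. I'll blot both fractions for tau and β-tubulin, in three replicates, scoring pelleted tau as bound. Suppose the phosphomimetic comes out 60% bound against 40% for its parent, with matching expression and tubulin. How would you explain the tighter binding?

Let's ask what can reach this pellet. We have microtubules carrying tau, but these cultures were seeded, so we also have tau fibrils. They survive 0.1% Triton, and 100,000 g for 30 minutes is essentially how we would collect them deliberately.

Now we compare amounts. A few million cells give us very roughly 10 µg of tubulin, or 0.5 µM in 200 µL. Overexpressed tau could be of the same order, so binding capacity may be limited, whereas aggregate sedimentation has no such ceiling. We need only an extra fifth of the tau to be aggregated to explain the whole gap, which is quite plausible for seeded P301L. Matching expression and tubulin cannot exclude this. Phosphomimetics also generally weaken microtubule binding or leave it unchanged.

So we shouldn't read 60% against 40% as tighter binding. More likely, the phosphomimetic has more aggregated tau, which pellets regardless of microtubules. We can check by spinning matched lysate kept cold, with nocodazole and without paclitaxel or GTP, confirming that tubulin stays soluble. If the gap persists, it is independent of microtubules. To measure binding itself, we should use unseeded cells, or clear aggregates by cold ultracentrifugation before adding equal amounts of stabilised microtubules.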